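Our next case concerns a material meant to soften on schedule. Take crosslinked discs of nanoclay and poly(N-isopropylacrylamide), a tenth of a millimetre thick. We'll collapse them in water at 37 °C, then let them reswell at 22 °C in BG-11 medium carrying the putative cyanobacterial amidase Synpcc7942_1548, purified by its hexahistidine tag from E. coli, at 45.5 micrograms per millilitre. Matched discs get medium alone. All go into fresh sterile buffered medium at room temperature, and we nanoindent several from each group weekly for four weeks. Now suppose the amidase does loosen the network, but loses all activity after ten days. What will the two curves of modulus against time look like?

Let's begin with what indentation assumes: a thick, stable, elastic solid. We have a thin, wet gel that has just reswollen, so could continued swelling look like digestion? With a half-thickness of 50 micrometres and a rough network diffusivity of 1 to 10 square micrometres per second, we get minutes to an hour. Even much slower reswelling would finish well before the first weekly reading. We just need to take the baseline after equilibration, and room temperature keeps us safely below the collapse near 32 °C.

Thinness also lets the probe feel the support. With a contact radius of around 5 to 10 micrometres, we would overestimate modulus by roughly ten percent or less. If we indent submerged discs at the same shallow depth and rate, that bias is similar in both groups and will not create or erase a plateau.

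Could carried-over E. coli proteins cause the softening? Medium alone does not control for them, but trace contaminants would have to attack a synthetic carbon backbone, hindered side-chain amides or polymer-clay junctions. Ordinary host proteases are poorly suited to that, and we are given that the amidase does loosen the network. An inactive mutant would help prove attribution, but contaminants are unlikely to change our curves.

So we draw the control approximately flat. The treated curve falls through day 7, falls somewhat further by day 14, and then levels off below the control through days 21 and 28. Losing activity stops further damage without reversing the chemistry already done, and these thin discs quickly complete any extra swelling that the damage allows. Any slow ageing in the medium should appear in both curves, leaving a roughly constant gap. Weekly sampling will put the bend at around one to two weeks, without pinpointing day 10.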